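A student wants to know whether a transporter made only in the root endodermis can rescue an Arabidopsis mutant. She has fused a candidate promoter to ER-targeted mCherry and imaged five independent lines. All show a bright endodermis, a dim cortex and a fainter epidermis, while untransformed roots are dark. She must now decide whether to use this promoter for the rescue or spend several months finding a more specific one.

The choice of promoter depends on whether the dim cells make their own reporter. An ER-targeted construct can also yield free mCherry, which at about 27 kDa passes through plasmodesmata. A specific promoter can therefore look leaky. Independent lines share the construct and would repeat the effect, while untransformed roots test only autofluorescence.

Before rejecting the promoter, take thin, high-magnification confocal sections through cortical and epidermal nuclei, with the exposure set for these cells. Score each layer separately. A network and a ring around a dark nucleus indicate ER signal and support expression, allowing for protein inherited through division. Filled nuclei and cytoplasm, fading away from an endodermis with ER signal, indicate probable import. Haze that ignores cell boundaries suggests optical spillover.

If the outer layers contain only free signal, keep the promoter as a candidate, although weak expression there remains possible. No intensity cutoff has been established, so confirm the boundary by driving ER-targeted CFP from the same promoter. If the halo vanishes at comparable sensitivity, proceed with the rescue.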